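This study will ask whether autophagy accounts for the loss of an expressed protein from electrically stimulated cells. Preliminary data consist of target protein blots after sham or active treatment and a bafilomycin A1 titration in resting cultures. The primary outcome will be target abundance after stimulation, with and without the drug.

Interpretation of the primary outcome will depend on first verifying inhibition in stimulated cultures. The titration is insufficient because stimulation can remove most of the LC3-II accumulation that indicates a block. Evidence for this comes from one laboratory, so we will assess it in our system.

Each independent experiment will cross drug or vehicle with stimulation or sham. Exposure will be continuous, and all harvests will coincide with the end of stimulation to prevent markers from reaccumulating.

Using loading-normalized LC3-II, we will confirm a drug response under sham. We will then divide the bafilomycin-minus-vehicle difference under stimulation by the corresponding sham difference and report the ratio with its uncertainty. We will treat p62 as secondary because it may shift only slightly.

If accumulation is preserved, continued target loss will count against autophagy. A ratio substantially below one will be reported as "block unverified," with no claim of autophagy independence. That outcome will prompt viability and lysosomal pH measurements, followed by an adjusted dose or another inhibitor subject to the same verification.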